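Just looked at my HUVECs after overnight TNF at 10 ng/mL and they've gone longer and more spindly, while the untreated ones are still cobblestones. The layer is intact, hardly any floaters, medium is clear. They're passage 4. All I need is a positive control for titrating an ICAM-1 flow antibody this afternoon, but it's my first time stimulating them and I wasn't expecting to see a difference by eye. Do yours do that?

That's normal for HUVECs. Overnight TNF at 10 ng/mL typically turns cobblestones into elongated, spindly cells as the actin reorganizes. With an intact layer and hardly any floaters, yours should make a good ICAM-1 positive control, so go ahead.

Harvest both treated and untreated cells with Accutase or brief trypsinization. Use about 100,000 cells per 100 µL and try six to eight twofold antibody dilutions, starting at twice the recommended amount. Stain for 20 to 30 minutes on ice, with a viability dye and an unstained control.

Choose the lowest concentration that gives near-maximal separation. Resting HUVECs express some ICAM-1, so expect them to be dim rather than negative. Set the detector voltage using the stimulated cells at the highest antibody concentration, since they can be bright enough to go off scale.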